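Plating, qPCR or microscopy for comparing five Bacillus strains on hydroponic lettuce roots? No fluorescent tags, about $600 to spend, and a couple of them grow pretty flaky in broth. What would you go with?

I'd go with plating. It counts live cells, needs no tags if each strain gets its own plants, and should cost roughly $200 to $300, leaving money for repeats. Developing and validating qPCR could swallow your budget, and untagged microscopy is hard to quantify.

Use surface-sterilized seed, eight separately housed plants per strain and uninoculated controls, in three independent runs. Inoculate at about a million CFU per mL and harvest after three to seven days. Give every root two slow dips in sterile saline, blot, weigh and homogenize, then plate tenfold dilutions on LB. Incubate at 28 to 30°C and count early, before colonies spread. Compare log CFU per gram.

The flaky strains are the main risk, because a clump gives only one colony and makes OD unreliable. Start from young, well-shaken cultures, vortex with glass beads, and plate each inoculum to confirm the dose. Treat all root samples alike, using beads and 0.05% Tween 80, and check under a microscope that the clumps have dispersed. If they persist, add brief, mild sonication after checking that it doesn't lower counts. Heating an aliquot at 80°C for 15 minutes gives you spore counts too.

Flaky strains may also build thick root biofilms that shear off in the rinse, so photograph spare roots before and after. If much is lost, treat those counts as lower bounds and also compare spread for all five: shake a rinsed, colonized seedling gently beside a sterile one in fresh medium for 48 hours, then plate the new root.

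Strain-specific qPCR becomes the better choice if you need to mix strains or work in a nonsterile system, while microscopy is best for seeing where they settle.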